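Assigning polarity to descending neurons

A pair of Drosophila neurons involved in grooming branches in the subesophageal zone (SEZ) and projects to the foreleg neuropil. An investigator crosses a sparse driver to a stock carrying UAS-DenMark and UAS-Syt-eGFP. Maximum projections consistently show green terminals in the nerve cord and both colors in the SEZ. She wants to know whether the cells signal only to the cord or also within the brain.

Two colors in the SEZ do not establish a mixed arbor. This reporter can produce green staining there with unrelated drivers, and background carried by the reporter will recur however sparse the line or numerous the specimens.

The essential step is to cross the same stock to flies without Gal4. Stain and image the offspring alongside experimental animals under identical conditions. Leaving out the primary antibody does not test for unwanted GFP expression.

Next, trace the neurons separately with a membrane marker. Working in single optical sections, count only puncta that follow their branches and clearly exceed the variation among controls at that site. Apply the same rule in the cord. Resolve doubtful cases with tagged Bruchpilot-short and its own driverless control.

Pending these checks, report that labeling suggests SEZ input and cord output, and explain why the SEZ puncta were not interpreted. Real terminals may coexist with background. The artifact itself has only qualitative support, and it is no concern in a stock whose controls are blank.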